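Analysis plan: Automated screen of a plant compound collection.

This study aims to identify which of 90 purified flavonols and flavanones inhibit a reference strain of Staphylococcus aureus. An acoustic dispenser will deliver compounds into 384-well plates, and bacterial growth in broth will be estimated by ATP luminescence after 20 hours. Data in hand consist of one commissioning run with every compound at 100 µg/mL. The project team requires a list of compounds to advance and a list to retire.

Concentrations. No compound will be retired on the commissioning data. Some flavonols have a narrow inhibitory window, with growth resuming at only two to four times the MIC. A bright well at 100 µg/mL can therefore coexist with complete inhibition at a lower dose, however sensitive the detector. Every compound will be dispensed at seven twofold concentrations spanning 8–512 µg/mL, with DMSO backfilled to a constant level. The upper doses are retained because flavanones and some flavonols may need 128 µg/mL or more.

Calculation. Every well will be analyzed. Percent inhibition will be obtained separately for each concentration as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Compound blanks will contain the matching dose without cells. Additional cell-free wells spiked with ATP will check for suppression of the light signal.

Selection. Inhibition of at least 50% at any concentration will advance a compound, regardless of failure above it. Software options that average doses, force sigmoid fits or reject isolated inhibited wells will be disabled, since a true window may occupy a single dilution.

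Confirmation. Advanced compounds will undergo replicate broth dilution over 2–512 µg/mL, extended downward whenever the lowest well is inhibited. Series showing renewed growth at higher doses will be repeated with hourly OD600 measurements for 24 hours, to identify transfer faults and transient inhibition.

Reporting. The MIC will be the lowest concentration that reproducibly prevents growth, accompanied by any higher concentrations permitting growth. "MIC > 512 µg/mL" will require growth at every dilution. Negatives with commissioning data alone will read "no inhibition at 100 µg/mL after 20 hours; MIC not determined."

Limitations. Support for reversal is narrow, some flavonols kill without regrowth, and findings for a single compound vary by laboratory. Anyone applying these lists to another strain should first repeat the series in that strain.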